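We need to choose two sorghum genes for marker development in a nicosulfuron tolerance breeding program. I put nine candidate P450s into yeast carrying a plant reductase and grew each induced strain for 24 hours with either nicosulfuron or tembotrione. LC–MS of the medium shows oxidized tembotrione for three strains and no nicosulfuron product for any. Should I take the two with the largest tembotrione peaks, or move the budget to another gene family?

Hold off on both, because all nine are still candidates. Intact yeast can hide nicosulfuron activity that is clear in microsomes. Limited uptake is the likely but unproven reason. Tembotrione turnover neither validates those blanks nor ranks the enzymes on nicosulfuron, so base your choice on a new screen.

1. Induce dense cultures of all nine, an empty-vector strain, and a strain expressing maize CYP81A9. That last control matters most, since it is known to oxidize nicosulfuron itself. If it fails, you cannot interpret any negative.
2. Break the cells cold with beads, clear at 10,000 × g, and collect microsomes at 100,000 × g.
3. Use 250 µg microsomal protein per 100 µL of 50 mM Tris-HCl, pH 7.5, with 200 µM nicosulfuron. Binding can be weak, so don't economize on substrate.
4. Start with 1 mM NADPH, leaving it out of matched tubes. Incubate at 28 °C for 20 minutes, extending to 120 for faint activity.
5. Quench with 100 µL acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL without delay, since acid hydrolyzes sulfonylureas.
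6. Follow the parent at m/z 411 and the product at 427 in positive mode. Accept only NADPH-dependent product above background, verified by accurate mass and fragmentation.
7. Find the linear range for time and protein with CYP81A9, and measure your hits within it.
8. Quantify each P450, since expression can differ over a hundredfold. Digest with trypsin and multiply a unique peptide's light-to-heavy ratio by the amount of its labeled standard.
9. Rank by turnover = product ÷ (time × P450 amount). Inactive protein is counted too, so this may understate the functional rate.

Take the strongest genes forward and check that they track tolerance in your lines. If you later add a herbicide not validated in microsomes, retest negatives by feeding cultures for 24 hours against empty vector, even with expression confirmed. Pinoxaden and clodinafop products can appear only that way.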